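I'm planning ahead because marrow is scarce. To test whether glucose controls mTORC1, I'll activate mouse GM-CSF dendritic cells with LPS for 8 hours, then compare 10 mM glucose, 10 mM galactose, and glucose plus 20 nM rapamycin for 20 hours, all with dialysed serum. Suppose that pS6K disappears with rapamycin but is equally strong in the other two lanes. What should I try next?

Many would blame the antibody, but a blank rapamycin lane would show that it reports mTORC1 properly. Consider instead that your treatment might start one process as it stops another. When both serve the same end, the readout stays level and the stopped process gets no credit. Nerve pharmacology has an example: a high dose of lidocaine triggers peptide release by an extra mechanism, making ion channels that are essential at a lower dose look superfluous.

Galactose does something comparable. Glycolysis falls, but these cells also stop making nitric oxide, which frees their respiration. With energy maintained, the sensor AMPK never applies the brake to mTORC1, and you might abandon a correct hypothesis. Probing HIF1α won't help, as it is lost even with mTORC1 active.

Your galactose lane would not have tested glucose shortage, so next lower glucose and put no sugar in its place. Keep your timing, serum and controls. Titrate through 2 mM and below, or pick one concentration between 0 and 2 mM if cells are limiting. Verify viability, and look for weaker pS6K together with stronger pACC, which shows that AMPK has come on.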